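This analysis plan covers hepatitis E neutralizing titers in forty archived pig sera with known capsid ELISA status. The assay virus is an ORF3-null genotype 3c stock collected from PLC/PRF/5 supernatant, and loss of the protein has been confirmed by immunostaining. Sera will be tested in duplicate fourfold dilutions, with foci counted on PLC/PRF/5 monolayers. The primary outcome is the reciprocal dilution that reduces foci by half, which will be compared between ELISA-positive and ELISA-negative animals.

Strip the stock before testing any sera, using 1% sodium deoxycholate for 2 hours at 37°C and then 50 kDa ultrafiltration. Despite the knockout, these producer cells release quasi-enveloped virus at roughly wild-type RNA levels, so untreated material would yield false negatives. Doses will be based on focus-forming units measured in the retentate. Because the supporting evidence is narrow, reference sera will first be run against stripped and mock-treated aliquots. Titers will enter the analysis only if the positive reference neutralizes stripped virus dose-dependently, the negative does not, and processed virus-free medium is nontoxic.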